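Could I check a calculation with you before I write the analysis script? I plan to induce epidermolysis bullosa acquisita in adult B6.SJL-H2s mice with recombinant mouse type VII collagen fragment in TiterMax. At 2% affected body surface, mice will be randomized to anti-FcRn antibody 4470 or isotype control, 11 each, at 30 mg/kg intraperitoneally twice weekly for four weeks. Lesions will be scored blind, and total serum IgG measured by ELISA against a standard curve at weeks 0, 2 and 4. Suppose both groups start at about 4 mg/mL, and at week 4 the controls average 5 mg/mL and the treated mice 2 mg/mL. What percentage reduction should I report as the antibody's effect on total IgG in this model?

Report a 60% reduction relative to isotype controls at week 4, calculated as 100 × (1 − 2/5).

The fall from 4 to 2 mg/mL is 50%, but that describes how the treated mice changed over time. The controls tell us that without FcRn blockade they would have reached about 5 mg/mL, so that is the right denominator. Adjusting for baseline gives the same result, since the groups start level: treated mice end at 0.5 times baseline, controls at 1.25 times, and 0.5/1.25 is 0.4.

Could TiterMax be driving enough IgG production to hide part of the effect? It may well contribute to the rise in controls, but both groups receive it before randomization, so your comparison already accounts for that. Blocking FcRn also speeds IgG clearance however quickly it is being made, and your numbers show a clear reduction.

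In the script, model log week 4 IgG against treatment and log baseline IgG, then back-transform the treatment coefficient to get the percentage reduction and its 95% confidence interval.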